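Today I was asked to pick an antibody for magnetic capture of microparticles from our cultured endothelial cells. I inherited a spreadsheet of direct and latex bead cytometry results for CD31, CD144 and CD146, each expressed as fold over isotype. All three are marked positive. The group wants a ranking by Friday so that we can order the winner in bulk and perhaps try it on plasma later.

First I need to run each antibody on microparticles from cells that lack its target. Antibodies can stain such particles above both isotype and particle-free controls, so ranking this spreadsheet could simply buy us the stickiest reagent.

I'll screen candidate lines for each antigen separately, aiming for several confirmed negatives per marker. Their particles must be made exactly like the endothelial ones, in serum-free medium, with independent repeats. Equal particle amounts will get the same filtered, titrated antibody, with clone, fluorochrome and concentration fixed. CD41 on platelet microparticles will be my positive control.

The latex needs its own check, since blocking works for some labs and not others. I'll put each antibody on empty beads blocked with glycine and 5% BSA. If they still light up, I'll try staining about 15 µg of particle protein in 100 µl for 15 minutes and washing for an hour at 20,000 × g. Then I'll resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Aggregates might pellet, so antibody alone goes through everything too. Neither order is known to be better, and my negative particles stay in regardless.

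For direct acquisition, I'll split events by annexin V status. Adding 0.05% Triton will distinguish vesicles from protein complexes, though it won't tell me whether binding is specific.

My new column will be endothelial fluorescence minus negative particle fluorescence. Only markers that consistently clear the variation among negative preparations get ranked. The rest are "no specific staining detected," since dim vesicles could escape me. I'll check the leader by immunogold electron microscopy and try a small capture before we order.

Few markers have been cross-tested this way, so I can't borrow anyone's background values. I also won't promise anything for plasma, where particles have mixed origins.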